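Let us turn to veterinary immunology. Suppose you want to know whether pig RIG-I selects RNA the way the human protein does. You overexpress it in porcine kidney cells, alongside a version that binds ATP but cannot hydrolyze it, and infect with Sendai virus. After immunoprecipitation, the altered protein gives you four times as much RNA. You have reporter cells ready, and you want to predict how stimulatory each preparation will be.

The quick answer, one quarter of wild-type activity, is likely to be much too high. It assumes that the protein kept all its viral RNA and picked up host RNA on the side. But the supply of protein is limited. Human RIG-I uses hydrolysis to escape host duplexes, and when it cannot, it appears to be stranded on ribosomes, with little left over for viral RNA. Your working prediction should be a clear response to the wild-type preparation and almost none to the mutant's.

That prediction is borrowed from overexpressed human protein, and the competition behind it is inferred, so here is how you test it in pig cells.

First, establish what nothing looks like. Pull down an unrelated protein and an RNA-binding mutant from infected cultures. Add an ATP-binding mutant too, the counterpart of human K270I, whose RNA should remain stimulatory even though the protein cannot signal.

Second, divide RNA yield by recovered protein, and call the mutant-to-wild-type ratio Y. Check whether the 28S:18S ratio rises from input to pulldown, which would point toward ribosomes.

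Third, transfect equal masses, around 250 ng per well of a 24-well plate, beside serial dilutions of wild-type RNA. Subtract background and use that curve to obtain relative activity per mass, A.

Fourth, multiply A by Y. This is the deciding number. If Y is four, dilution alone requires A to be about a quarter, giving one. A product far below one says stimulatory RNA has gone missing. If you cannot distinguish the signal from background, state an upper bound.

Finally, challenge your explanation. Measure viral RNA before and after the pulldown, since a mutant that induces interferon may have curbed infection. Then combine the two preparations and see whether the mutant's RNA inhibits the reporter response.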